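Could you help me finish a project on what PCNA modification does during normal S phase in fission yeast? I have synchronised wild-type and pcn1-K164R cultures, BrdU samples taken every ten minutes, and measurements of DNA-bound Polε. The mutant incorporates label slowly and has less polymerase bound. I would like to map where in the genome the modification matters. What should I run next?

Make rad18Δ your mapping strain, because K164R is probably a partly defective clamp. Bulk replication is nearly normal without the ubiquitin ligase Rad18, and bound Polε holds up without either Rad18 or the SUMO ligase Pli1. Neither of your observations should be credited to lost modification.

Labs disagree here, so first compare wild type, K164R, rad18Δ, rad18Δ K164R and pli1Δ yourself, timing entry and progression separately. Credit ubiquitylation only where rad18Δ matches K164R and the double is no worse. Redundant modifications remain possible.

For the map, define G as dot-blot signal over its final value. Sequence BrdU pull-downs and calculate depth-normalised enrichment over unreplicated input in 300 bp bins. Multiply by G and divide by each bin's fully replicated enrichment. Fit cumulative normal curves against G, then compare strains at 0.25, 0.5 and 0.75.

Expect late regions to lag while early origins keep pace. Check origin usage in hydroxyurea and ubiquitylation in denaturing extracts, then look for less loaded PCNA in late S phase and more S1-sensitive gaps.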